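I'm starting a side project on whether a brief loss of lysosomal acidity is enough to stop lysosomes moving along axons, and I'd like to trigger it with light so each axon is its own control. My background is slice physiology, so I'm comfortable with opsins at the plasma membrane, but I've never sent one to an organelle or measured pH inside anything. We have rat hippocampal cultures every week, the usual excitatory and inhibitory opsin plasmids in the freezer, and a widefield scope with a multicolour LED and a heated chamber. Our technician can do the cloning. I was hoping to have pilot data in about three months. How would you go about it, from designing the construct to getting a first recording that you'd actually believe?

I'd use the chloride pump NpHR3.0 targeted to lysosomes, where yellow light raises luminal pH. ChR2 looks the natural choice because it conducts protons, but it can acidify lysosomes while the V-ATPase is running, possibly because cation efflux relieves the voltage opposing the pump. Your Arch-type pumps would also acidify the lumen. Request lyso-NpHR3.0 or copy its targeting design, with a cytosolic mCherry tag. If you build from your stocks, remove any added plasma membrane trafficking signals, and use a synapsin promoter for moderate expression.

Spend the first month on cloning and localisation. Transfect sparsely at about 7 days in vitro, image three to five days later, and check overlap with LAMP1. Watch for opsin left on the surface, because hyperpolarisation and chloride loading could themselves alter transport. Patch a few cells to measure surface photocurrent, and run the experiments in 1 µM TTX.

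In month two, prove that pH rises, since neither the direction nor the recovery is a given in neurons. Coexpress lysosomal pHluorin, image with dim blue light, and stimulate near 594 nm at the lowest effective power. Look for brightening over one to three minutes and time the recovery, with 10 to 20 mM ammonium chloride as the positive control. The signal is relative, so calibrate if you need numbers. Check axons directly, since many distal LAMP1 vesicles are only weakly acidic, and start proximally.

Then record transport at 37°C and one or two frames per second, with two minutes of baseline, about three minutes of stimulation and at least five of recovery. Imaging mCherry would drive the pump, so track LAMP1-GFP (tag facing the cytosol) with dim blue light, in sister cultures without pHluorin. Use kymographs to score pausing and speed in each direction.

I'd believe a reversible slowing that follows the pH change, repeats across three cultures, and is absent with identically illuminated LAMP1-GFP alone or surface NpHR. Unaffected mitochondrial movement would strengthen it. The pump also shifts lysosomal chloride and voltage, so look for agreement with ammonium chloride before crediting pH.

Try ammonium chloride on LAMP1-GFP axons this week, while the cloning proceeds. It isn't selective, but if lysosomes keep moving with their acidity gone, you have an early warning that the answer is probably no.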